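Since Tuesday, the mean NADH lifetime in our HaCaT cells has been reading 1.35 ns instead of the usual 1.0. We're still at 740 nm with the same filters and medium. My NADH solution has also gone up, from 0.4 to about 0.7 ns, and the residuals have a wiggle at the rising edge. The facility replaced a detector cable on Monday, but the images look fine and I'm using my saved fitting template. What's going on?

Your saved template almost certainly contains an instrument response function (IRF) or shift that no longer matches the system. A different cable length moves the decay within the timing window by about 5 ns per metre, so just 6 cm gives a 0.3 ns offset. With the old timing fixed, the fit can absorb that delay as a longer lifetime. That explains the similar increase in cells and solution, the wiggle at the rising edge and the normal images.

I'd work through it in this order:

1. Overlay raw NADH solution decays from before and after Monday. A displaced peak with the same shape and tail slope confirms a timing offset. Refitting with the shift free should then bring the lifetime back towards 0.4 ns.
2. Record a new IRF using second harmonic generation from urea crystals. At 740 nm, the signal is at 370 nm, so you'll need a filter that passes it to the same detector.
3. Load that IRF, reset the shift and fit limits, and save a new, dated template. Check that the window includes some baseline before the rise and doesn't cut off the tail.
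4. Measure fresh NADH in buffer at your usual temperature. You should get about 0.4 ns with flat residuals, and the cells should return to about 1.0 ns.
5. If the new decay or IRF is broader or has a second bump, ask the facility to check the connectors, the cable's 50 ohm impedance and the discriminator threshold. Reflections or attenuated pulses need fixing in hardware, and trying a cable of the original type is the quickest test.

Your data since Tuesday should be recoverable if this is only an offset, so refit them before repeating any experiments. Record an IRF before anyone adjusts the hardware again, because you'll need one that matches those files. A quick standard at the start of each session will catch the next change.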